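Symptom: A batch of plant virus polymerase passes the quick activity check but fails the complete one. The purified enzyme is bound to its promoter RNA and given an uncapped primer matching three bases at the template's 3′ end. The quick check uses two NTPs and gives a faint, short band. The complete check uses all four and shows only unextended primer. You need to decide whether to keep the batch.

Most people first replace the NTP stocks or add matching bases to the primer. Fresh stocks will not fix a seating problem, and extra matches can cause one. If the enzyme grips the template end rigidly, a primer reaching beyond the base in the incoming nucleotide (+1) site fits poorly. The NTP matching that base probably displaces it.

Remedy: Trim the primer so that its 3′ end faces the +1 base. If no structure shows which base that is, compare two and three matches, leaving everything else alone. Run each primer without the NTP for the suspected +1 base, where the template allows extension, then with it, then with all four. Adopt the primer whose product survives.

Before discarding enzyme, try a dinucleotide complementary to the first two template bases, with a labelled NTP. Extension shows that the batch is active. A blank no-primer reaction settles nothing, since nucleotide binding need not produce RNA.

This explanation rests on qualitative work with a different polymerase, so let your own comparison decide the overlap.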